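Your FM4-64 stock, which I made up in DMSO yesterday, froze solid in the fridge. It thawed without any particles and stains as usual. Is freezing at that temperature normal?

Yes, that's normal. DMSO freezes at about 18.5 °C, so it goes solid in the fridge and sometimes even on a cool bench. Since it thawed clear and stains as usual, the stock is fine.

For longer storage, keep small, tightly capped aliquots in the dark at minus 20 °C. Let each thaw completely and reach room temperature before opening, because DMSO absorbs moisture, then mix and spin briefly.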